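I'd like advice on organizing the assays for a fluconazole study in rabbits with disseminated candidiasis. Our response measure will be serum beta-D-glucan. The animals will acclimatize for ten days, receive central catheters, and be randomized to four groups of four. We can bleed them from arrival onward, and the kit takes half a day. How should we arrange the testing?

You will be committing a few costly animals to a readout that assumes they all start low. Any subject that starts high for unrelated reasons can pass for a nonresponder, and if you learn this at the end, its place in the group is wasted.

That happens with galactomannan: some uninfected rabbits stay strongly positive, and nobody knows why. It doesn't follow that glucan behaves likewise, but if it does, fluconazole would look weaker than it is.

Check by reading baselines while you can still exchange animals. Assay during acclimatization, before catheter placement, using a prespecified glucan cutoff checked against uninfected rabbits. Confirm high values on fresh blood and replace persistent positives. Repeat within a day before inoculation, and wait for the results before randomizing. Later samples can be frozen and run together, blinded.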